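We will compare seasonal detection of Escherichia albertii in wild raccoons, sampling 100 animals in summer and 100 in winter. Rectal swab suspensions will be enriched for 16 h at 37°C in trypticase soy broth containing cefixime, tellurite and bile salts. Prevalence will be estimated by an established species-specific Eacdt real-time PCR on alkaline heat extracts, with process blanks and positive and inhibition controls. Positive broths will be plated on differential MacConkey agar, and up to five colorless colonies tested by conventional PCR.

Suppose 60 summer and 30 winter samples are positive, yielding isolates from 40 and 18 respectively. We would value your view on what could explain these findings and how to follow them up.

Two patterns need explaining: the seasonal difference and the gap between PCR and isolation. PCR detection is 60% versus 30%, while isolation gives 40% versus 18% of all animals. Recovery from positive broths is similar, at 67% and 60%.

Cross-reaction with other DNA could inflate the PCR figures. However, the assay is established and species-specific, and even discarding every unconfirmed positive leaves a roughly twofold difference. The gap has a simpler explanation: PCR detects a small minority population in a broth, whereas five colony picks easily miss it. If E. albertii makes up 10% of colourless colonies, five picks miss it about 59% of the time. Strains forming coloured colonies would also be overlooked.

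Lower winter shedding could also push some carriers below detection. To explain the whole difference, winter testing would have to miss half the carriers that summer testing would find. Enrichment makes that less likely, and similar isolation rates give no hint of much weaker winter positives, although the result strictly measures detectable shedding.

The likeliest reading is that shedding really is about twice as common in summer, with culture underestimating it in both seasons. Plausible causes include seasonal diet, greater exposure to contaminated water and more juveniles in the summer sample. Follow-up should compare Ct values between broths with and without isolates, screen more colonies from a subset, and adjust for age and site. Sequencing isolates and sampling another year would distinguish a one-off clonal spread from a recurring seasonal pattern.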